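"These macrophage subtypes all affect fibroblasts alike" is a tempting misreading of medium collected on the second day. The inflammatory cytokines that distinguish them are secreted mainly on the first, and are discarded when the medium is changed.

"The deletion hardly worked" is a similar mistake in mouse testes sampled long after an essential gene is switched off. Sperm precursors that lost it have died, leaving those that kept it. Each sample postdates the evidence.

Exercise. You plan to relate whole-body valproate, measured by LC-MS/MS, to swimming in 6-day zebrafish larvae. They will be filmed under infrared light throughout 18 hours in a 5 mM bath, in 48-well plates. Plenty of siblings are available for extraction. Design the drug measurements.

Solution. The exposure is long enough for an early rise to fade unseen as the animals respond. Drug present in the first hours is like the first day's cytokines, and the morning residue like the surviving testis cells. Using that residue alone could attribute early behaviour to too low a concentration.

Even with the bath fixed, valproate can follow a 1 : 3 : 1 course at 5 minutes, 1 hour and 18 hours, at only about 1–3% of the bath. The cause is uncertain and laboratories report differing results, so establish your own curve. Extract at least six siblings at each of those times and at 30 minutes, 3 hours and 8 hours, on three days. Calibrate for 5–500 µM in tissue, and pair each concentration with swimming at that same time.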